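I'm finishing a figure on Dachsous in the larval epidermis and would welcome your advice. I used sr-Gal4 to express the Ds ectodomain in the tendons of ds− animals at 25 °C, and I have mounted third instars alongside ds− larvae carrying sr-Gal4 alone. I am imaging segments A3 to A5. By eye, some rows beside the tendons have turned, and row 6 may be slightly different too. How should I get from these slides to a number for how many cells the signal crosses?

Before quoting any number, cross the same driver and ectodomain insertion into ft− larvae, and raise ft− larvae with sr-Gal4 alone as their baseline. Without Fat, Ds has no partner, yet outer rows can still shift. Your row 6 could therefore suggest two cells when the signal crosses only one. Match the backgrounds, and don't reuse the ds− baseline, because the mutants have different starting patterns.

Code the slides and score five or more larvae per genotype, expanding if the variance demands it. Each row's score is (anterior − posterior)/total, with sideways denticles in the total.

Work out the transgene's shift in ds−, subtract its shift in ft−, and put a confidence interval across larvae on the remainder. This treats side effects as comparable in the two mutants.

Claim two cells only if row 6 retains a turn toward the tendon and row 5 responds too. Their changes should go together, and outlines should confirm that row 6 never touches the source. Treat rows 0 and 1 likewise, and make sure tendon neighbours in ft− show no clear repolarisation.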